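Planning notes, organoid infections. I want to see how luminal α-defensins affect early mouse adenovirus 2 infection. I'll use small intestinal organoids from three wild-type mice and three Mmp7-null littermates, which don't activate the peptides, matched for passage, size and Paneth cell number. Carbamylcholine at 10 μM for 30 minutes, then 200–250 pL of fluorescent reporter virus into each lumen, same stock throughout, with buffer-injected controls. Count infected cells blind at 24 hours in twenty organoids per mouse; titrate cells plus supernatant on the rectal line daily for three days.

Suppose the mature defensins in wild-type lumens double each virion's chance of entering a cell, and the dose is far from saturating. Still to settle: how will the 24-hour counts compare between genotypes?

Paneth cells release α-defensins into the closed organoid lumen, and in mouse small intestine MMP7 converts the precursors into active peptides. Carbamylcholine triggers secretion in both genotypes, so injected virus meets mature defensins in wild type and unprocessed precursors in the nulls. Far below saturation, the number of infected cells is roughly proportional to the number of virions multiplied by each one's chance of entry.

Could secondary spread distort that proportion? Adenovirus replication takes roughly a day or longer, and a second round of cells would then need time to express the reporter. The 24-hour count should therefore mainly reflect the inoculum, with spread contributing more to the later titres. Stock, injection volume, organoid size and Paneth cell number are matched.

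Wild-type organoids should contain about twice as many infected cells as Mmp7-null organoids at 24 hours. Individual injections will scatter around that ratio, so average the twenty organoids for each mouse and compare the three mice per genotype, using the buffer controls to set background.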